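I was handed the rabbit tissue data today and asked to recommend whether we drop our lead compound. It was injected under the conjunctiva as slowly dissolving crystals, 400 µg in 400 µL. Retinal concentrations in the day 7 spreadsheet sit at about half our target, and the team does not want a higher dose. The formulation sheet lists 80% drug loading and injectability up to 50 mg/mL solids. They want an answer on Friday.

Before blaming the compound, I need to question that 400 µL. My instinct says that more scleral coverage helps, but spreading the crystals may also feed more drug to conjunctival vessels and lymphatics. The same dose in a compact depot can give severalfold higher retinal levels, which could close our gap.

The minimum volume is dose/(loading × maximum solids), so I get 400/(0.8 × 50) = 10 µL. I will request 10 versus 400 µL, placed posteriorly, with only the saline differing. We must assay needle output and log reflux.

For 80% power at two-sided 5%, I need about 1 + 16(s/ln 3)² rabbits per arm to detect a tripling, taking s as the standard deviation of our natural-log concentrations. Early and late injection-site assays should help separate leakage from clearance.

I cannot simply multiply our existing values, because the evidence is sparse, the mechanism is unproven and no scaling law exists. I will recommend holding the decision until we have measured the concentrated injection.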